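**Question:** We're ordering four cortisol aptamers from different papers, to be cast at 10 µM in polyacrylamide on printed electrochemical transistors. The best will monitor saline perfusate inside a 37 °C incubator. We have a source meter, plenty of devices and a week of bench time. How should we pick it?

**Best answer:** Your candidates have separate origins, so they needn't share an optimum, and any single test condition will underrate those it suits badly. Some eggplant varieties similarly seem unable to make embryos from pollen until they are offered a second culture medium.

For you, that condition is temperature, and a bench screen could discard your best incubator sensor. Neutral cortisol does register in these gels, evidently through capacitance. However, the signal can vanish or flip with temperature while binding persists, probably because the aptamer refolds differently.

Make three gels per candidate, plus nonspecific DNA controls, and titrate at a controlled 21, 25, 35 and 37 °C. At each, subtract a settled blank from the on–off amplitude and note the sign. Pick one that is strong and consistent in sign around 37 °C, and take its polarity from there.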